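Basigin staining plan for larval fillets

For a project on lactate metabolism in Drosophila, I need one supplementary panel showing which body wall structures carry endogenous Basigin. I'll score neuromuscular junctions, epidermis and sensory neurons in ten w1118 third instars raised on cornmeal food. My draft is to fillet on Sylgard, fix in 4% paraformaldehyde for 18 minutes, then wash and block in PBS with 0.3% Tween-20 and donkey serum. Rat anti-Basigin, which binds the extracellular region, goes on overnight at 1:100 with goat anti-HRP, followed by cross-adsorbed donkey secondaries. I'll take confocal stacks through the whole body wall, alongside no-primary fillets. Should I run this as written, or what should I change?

Nothing in my draft establishes that an unstained structure lacks Basigin. No-primary fillets reveal false signal, but not missing signal, and bright junctions only show that the epitope is available at junctions. Could fixation hide it in one tissue and spare it in another? Crosslinking depends on a protein's surroundings, so it could. Since the antibody binds the extracellular region, I can let it bind before any fixative arrives.

That makes live labeling possible, but my fixation is ordinary, and no argument would predict which tissue fails. It has been observed experimentally with this antibody that fixed fillets tend to show neurons and junctions while the epidermis stays blank, and that live labeling reveals epidermal cell borders. The evidence is qualitative and the cause unknown. Comparing both orders side by side would show the difference.

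I'll change the order, because fixing first risks a false epidermal negative. I'll apply anti-Basigin at 1:100 in detergent-free saline to live fillets for 15 minutes at room temperature, rinse three times in PBS, fix for 18 minutes, then continue with Tween-20, anti-HRP and secondaries. A few fixed-first fillets will run alongside.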